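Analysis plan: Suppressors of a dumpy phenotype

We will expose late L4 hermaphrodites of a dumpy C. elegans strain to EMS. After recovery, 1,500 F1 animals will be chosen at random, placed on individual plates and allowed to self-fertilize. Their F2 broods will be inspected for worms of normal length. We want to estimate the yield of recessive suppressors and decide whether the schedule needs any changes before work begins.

The late L4 treatment will stand. Parental age becomes a concern when dominant mutants are chosen by their own appearance in the F1. EMS lesions can take several divisions to become mutations, so late treatment can produce an F1 with mutant body tissue and a nonmutant germline. Such screens are better started with L2 parents.

Here the F1s are chosen at random, and phenotypes are first scored in the F2. Any mutation that is homozygous in an F2 has already passed through the F1 germline. A mutation confined to F1 body tissue never becomes a candidate.

We will therefore analyze the screen in the standard way. A heterozygous F1 should give about one-quarter suppressed progeny if the allele is recessive, viable and fully penetrant. We will single several normal-length worms from each positive plate, confirm the phenotype in the F3, and retain one line per F1. Yield will be confirmed lines divided by haploid genomes screened, counting two genomes for each F1 whose brood was scored. Complementation tests will then group the recessive alleles.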